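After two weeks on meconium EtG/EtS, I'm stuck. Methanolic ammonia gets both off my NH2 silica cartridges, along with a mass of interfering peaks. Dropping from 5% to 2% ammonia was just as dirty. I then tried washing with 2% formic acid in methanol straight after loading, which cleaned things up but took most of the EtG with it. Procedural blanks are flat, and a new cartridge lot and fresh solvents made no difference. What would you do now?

I'd put the ammonia in acetonitrile. That releases EtS while EtG and the interferences stay bound, probably through polar interactions that methanol disrupts. Dilute acid can then remove the interferences before stronger acid releases EtG.

Run one spiked extract, keeping every fraction, as the narrow acid window may shift between brands. For a 100 mg cartridge, with fresh solutions:

- Load in about 2:1 acetonitrile/methanol, wash with 1 mL of methanol to remove neutral material, and vacuum-dry for 3 minutes.
- Elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
- Only then wash with 1 mL of 1% formic acid in methanol, followed by 1 mL of methanol, and dry again. If EtG escapes here, reduce the acid strength or volume.
- Elute EtG with 1 mL of 3% formic acid in methanol. Add 5 to 10% water if EtG trails.
- Evaporate the fractions separately, since mixing them wet forms ammonium formate, which suppresses the signal. Reconstitute in 0.1% aqueous formic acid and inject separately until both are clean.

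For this test, add labelled standards after collection, so that you can distinguish suppression from loss. For real samples, add them before extraction.

If the EtG fraction is still dirty, redissolve it in 0.1% aqueous formic acid and pass it through conditioned C18, collecting the flow-through and a small rinse. Bile acids and pigments should largely stay behind. If particular peaks survive that, change the chromatography, trying HILIC or porous graphitic carbon, rather than spending longer on ammonia strength.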